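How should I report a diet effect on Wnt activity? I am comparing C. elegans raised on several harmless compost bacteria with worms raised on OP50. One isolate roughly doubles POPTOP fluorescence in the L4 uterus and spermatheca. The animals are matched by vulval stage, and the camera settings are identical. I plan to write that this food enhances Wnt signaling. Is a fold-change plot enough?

Writing "enhances" now could give the effect the wrong sign. In this tissue, removing the activator LIT-1 can also make POPTOP two to three times brighter. Extra nuclear POP-1, which ought to repress targets, can accompany a stronger signal from the array. Your food might be hindering POP-1 export.

Experience varies among laboratories, and the POP-1 connection is correlative, so test your setup first. Shift a temperature-sensitive lit-1 strain for the day before imaging and look for brightening. Include sys-1 RNAi, which should dim the signal around tenfold. Subtract background, divide by the corresponding control value, and use control variability to decide what counts as a change. Recalibrate if you move to another tissue or age. At this point, claim only that the diet raises the reporter.

Then check that reducing pop-1 or sys-1 function abolishes the rise. Confirm that the knockdown works on both foods. Passing this test still doesn't show that native targets went up.

The decisive evidence comes from where POP-1 sits and what cells become. Examine GFP::POP-1 and LIT-1::GFP in the uterus and spermatheca, since whole-animal lysates can conceal local differences. Increased nuclear POP-1 alongside reduced LIT-1 points toward faulty export.

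For fate, start the diet in the mothers and count their offspring's seam cells. This is indirect, but the gonad lacks validated targets. A count below the usual 16 per side suggests unsignaled anterior fates, while loss of POP-1 repression produces about 35–45. Also measure nuclear GFP::POP-1 in seam sisters and calculate posterior divided by anterior. About 0.75 is normal, and values near 1 mean asymmetry is gone. Read these together, because LIT-1 overexpression and depletion both cost seam cells.

If nuclear POP-1 is high and seam counts are low, your isolate may weaken signaling despite the glow. If neither assay supports a direction, publish the plot and leave the pathway effect open.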